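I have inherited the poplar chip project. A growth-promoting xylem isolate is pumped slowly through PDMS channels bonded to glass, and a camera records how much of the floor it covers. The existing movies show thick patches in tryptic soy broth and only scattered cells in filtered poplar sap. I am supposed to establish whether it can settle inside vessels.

My channels copy a vessel's shape but lack its cellulose wall, so sparse attachment in sap could be a false negative. Before loading more cells, I will change the lining. I will fill channels with 20 mg/mL carboxymethyl cellulose–dopamine containing 20 µL of 1 M NaOH per mL, leave them overnight at 37°C, and rinse three times. Coverage could increase severalfold, although support for that is slim. I will therefore run lined and bare channels at the same slow sap flow, with cell-free controls for each.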